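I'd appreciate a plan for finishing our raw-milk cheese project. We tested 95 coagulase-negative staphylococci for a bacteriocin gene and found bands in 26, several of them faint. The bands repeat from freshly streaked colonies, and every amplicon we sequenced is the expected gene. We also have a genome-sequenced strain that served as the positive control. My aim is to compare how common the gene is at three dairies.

Hold the dairy comparison until you know which isolates contain the gene at genomic levels. A tiny amount of template can follow a noncarrier through several streaks and yield a perfectly matching amplicon, so both of your checks can pass without carriage.

Prepare DNA from early pure cultures of the 26. With equal inputs, run replicate qPCRs for the bacteriocin gene and tuf, including your control strain, a noncarrier and an extraction blank. Check the melts, and derive each assay's E = 10^(−1/slope) from Cq plotted against log10 input. Then compute R = E_target^ΔCq_target / E_tuf^ΔCq_tuf, taking each ΔCq as control minus isolate.

Count isolates near 1 as carriers, allowing for plasmid copy number. Those around 0.001 or lower have only a trace signal and should stay out of the carrier count. If any fall between, test several of their colonies individually.

Follow the levels over about five passages to check stability. These cutoffs have not been validated, so also sequence representative and uncertain genomes, looking for the gene at chromosomal depth or above.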